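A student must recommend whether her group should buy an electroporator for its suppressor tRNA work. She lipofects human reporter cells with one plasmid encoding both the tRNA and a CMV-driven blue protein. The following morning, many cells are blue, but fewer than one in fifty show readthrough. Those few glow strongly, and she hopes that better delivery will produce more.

**Do these data justify the purchase?**

They do not yet, because delivery already works. A strong Pol II cassette can hinder a Pol III gene on the same molecule, making readthrough-positive cells severalfold rarer.

**Why are the bright signals not reassuring?**

Both marker expression and the intensity of responding cells can survive this loss.

**What should she do first?**

She should separate the genes onto two plasmids, since reorienting them probably will not help. As the evidence is sparse, she should compare both designs at matched copy number, counting responders among all live cells, before deciding.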